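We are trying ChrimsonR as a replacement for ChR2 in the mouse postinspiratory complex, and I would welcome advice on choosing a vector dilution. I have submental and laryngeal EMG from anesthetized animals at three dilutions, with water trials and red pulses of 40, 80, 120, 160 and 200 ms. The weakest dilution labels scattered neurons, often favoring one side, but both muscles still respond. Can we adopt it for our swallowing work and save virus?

Two responding muscles are not enough to justify that choice. Scattered, unbalanced expression can leave the submental burst present while failing to coordinate a swallow, so your weakest dilution could look successful when it is not.

For each trial, take the laryngeal peak time minus the submental peak time. Check whether activity continues beyond the 40 ms pulses, then regress burst length on pulse length within each animal and response pattern.

Count a swallow when the difference is positive, activity outlives short pulses, and the fit is nearly flat. Create an atypical mixed category for clear paired bursts with a negative difference that end within the pulse and grow with it. Keep these apart from mainly laryngeal responses and blank trials, since merging them would conceal the abnormality.

Have a blinded colleague count cells on each side, and choose a dilution that reliably gives true swallows. The reversed response is only tentatively described with ChR2 and may differ with ChrimsonR, so use each mouse's water trials as your timing reference.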